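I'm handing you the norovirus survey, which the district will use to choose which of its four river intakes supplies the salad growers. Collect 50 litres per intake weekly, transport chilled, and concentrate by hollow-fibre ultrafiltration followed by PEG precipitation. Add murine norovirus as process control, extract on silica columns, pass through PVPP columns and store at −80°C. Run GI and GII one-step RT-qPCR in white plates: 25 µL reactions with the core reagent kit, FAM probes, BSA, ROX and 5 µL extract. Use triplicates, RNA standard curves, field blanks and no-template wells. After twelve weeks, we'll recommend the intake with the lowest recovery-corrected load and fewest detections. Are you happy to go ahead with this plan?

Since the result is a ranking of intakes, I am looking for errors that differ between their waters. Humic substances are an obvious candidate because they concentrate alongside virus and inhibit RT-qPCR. PVPP and BSA are meant to deal with them, but would I know if they fell short? The only indicator is murine norovirus, and assays differ in their sensitivity to inhibitors. Its recovery could look acceptable while the human targets are badly suppressed. Because organic content is likely to differ by intake, twelve weeks would repeat the bias, and the most inhibitory water could show both the lowest load and the fewest detections. The growers might receive the dirtier supply.

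I would not start on BSA and surrogate correction alone. I would supplement the mix with 25 ng/µL T4 gene 32 protein, a single-strand binding protein used to help inhibited RNA assays. Its benefit varies between laboratories, so it needs checking with and without the additive on spiked extracts from these four intakes. I would also test every sample with GI and GII RNA spikes against the same spikes in water, allowing for native virus. A delay beyond roughly two cycles means dilution and retesting, and a negative that stays inhibited cannot count in an intake's favor.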